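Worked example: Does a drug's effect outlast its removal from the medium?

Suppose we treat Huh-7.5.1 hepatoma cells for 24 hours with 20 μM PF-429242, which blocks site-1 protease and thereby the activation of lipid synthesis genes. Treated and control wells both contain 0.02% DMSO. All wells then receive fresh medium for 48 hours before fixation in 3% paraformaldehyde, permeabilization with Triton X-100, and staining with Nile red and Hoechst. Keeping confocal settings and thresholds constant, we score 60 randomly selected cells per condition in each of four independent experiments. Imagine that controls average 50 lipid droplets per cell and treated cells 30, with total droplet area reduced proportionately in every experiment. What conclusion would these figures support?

The comparison shows about 40% fewer droplets and 40% less droplet area two days after the drug was withdrawn. Because number and area fall together, average droplet size is roughly unchanged.

One thing to consider is whether DMSO shifts droplet content. However, 0.02% is a very low dose, both groups received it, and both then spent 48 hours in fresh medium. To explain the difference, it would have to act strongly and selectively in the treated wells, which is implausible. Triton can also disturb droplets, but both groups were processed identically and the controls retain plenty to count. It could affect the absolute numbers, but is unlikely to create a consistent 40% gap.

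These figures support the conclusion that the drug's effect outlasts its removal from the medium: a 24-hour exposure to 20 μM PF-429242 leaves these cells with about 40% fewer lipid droplets 48 hours later. That fits reduced lipid synthesis followed by slow replenishment of stores. It does not require site-1 protease to remain inhibited throughout, since either slow metabolic recovery or drug retained inside cells could produce the lasting effect.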